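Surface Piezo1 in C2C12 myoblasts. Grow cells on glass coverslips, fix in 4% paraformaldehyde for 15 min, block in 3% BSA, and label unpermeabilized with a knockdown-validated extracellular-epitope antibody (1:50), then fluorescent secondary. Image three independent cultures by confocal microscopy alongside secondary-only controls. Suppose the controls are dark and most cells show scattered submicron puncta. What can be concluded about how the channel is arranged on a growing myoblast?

The identity of the signal is reasonably secure, since knockdown validation supports the primary antibody and the dark controls exclude secondary binding and autofluorescence. Paraformaldehyde can make some membranes leaky, but without detergent an extracellular-epitope antibody should report mainly the surface pool.

The more interesting question is whether preparation created the pattern. Paraformaldehyde does not immobilize every membrane molecule, and antibodies can gather those that remain mobile into patches. To overturn your reading, this would have to turn an essentially even distribution into puncta across most cells. That is chiefly a concern for lipids and lipid-anchored proteins, or after very brief fixation. Piezo1 is a huge transmembrane trimer with many sites for crosslinking, you fix for 15 minutes before adding antibody, and tagged Piezo1 also appears punctate in living cells of other types. Modest changes in spot size or brightness are plausible, but wholesale creation of the pattern is unlikely.

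Resolution limits how much you can read into each spot. A confocal microscope blurs anything smaller than roughly 250 nm to about that width, so one channel carrying several antibodies can resemble a small cluster.

You can reasonably conclude that antibody-accessible Piezo1 on growing myoblasts is distributed as discrete, scattered submicron puncta at the cell surface, and that this probably reflects its arrangement in life. The pattern is compatible with small clusters, although these images do not establish how many channels each punctum contains, or whether they are mobile or active.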